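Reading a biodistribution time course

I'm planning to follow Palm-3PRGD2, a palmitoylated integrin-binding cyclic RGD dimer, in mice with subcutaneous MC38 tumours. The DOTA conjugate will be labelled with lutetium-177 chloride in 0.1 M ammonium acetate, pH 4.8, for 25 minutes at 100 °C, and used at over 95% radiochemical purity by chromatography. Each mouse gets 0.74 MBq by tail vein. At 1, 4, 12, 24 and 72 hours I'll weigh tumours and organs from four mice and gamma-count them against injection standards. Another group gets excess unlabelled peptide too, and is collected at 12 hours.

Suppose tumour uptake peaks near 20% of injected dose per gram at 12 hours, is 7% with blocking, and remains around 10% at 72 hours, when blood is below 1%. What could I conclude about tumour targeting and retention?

I picture the peptide first spending 25 minutes in hot, mildly acidic buffer, which a small cyclic peptide tolerates well while DOTA encloses the lutetium. Once injected, its palmitoyl tail binds albumin, and it circulates for hours, repeatedly encountering tumour integrins.

Could it lose its metal along the way? Lutetium-DOTA is very inert at body temperature and pH, and cyclic RGD resists plasma proteases. To explain this uptake, breakdown would have to be extensive, yet free lutetium favours bone and liver and would not be blocked by peptide. I consider that unlikely, and femur counts would reveal it. After internalisation, the peptide may be digested while the chelate stays trapped, but that still records where it delivered its radioactivity.

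Albumin could also carry it into the tumour passively. That probably contributes to the blocked 7%, but cannot explain the other 13 percentage points.

I would conclude that tumour uptake is substantial and largely saturable, with about 65% blockable at 12 hours, consistent with integrin targeting on tumour cells or vessels. With decay corrected by the standards, half the peak concentration remains at 72 hours, over ten times the blood level. That is real retention of delivered lutetium, though not necessarily of intact peptide.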